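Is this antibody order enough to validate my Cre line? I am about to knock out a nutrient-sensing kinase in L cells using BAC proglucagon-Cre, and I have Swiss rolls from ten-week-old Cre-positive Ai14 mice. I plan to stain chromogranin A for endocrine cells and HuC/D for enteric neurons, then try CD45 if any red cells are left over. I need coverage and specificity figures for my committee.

Change the order to GLP-1, vimentin and α-smooth muscle actin (αSMA). Besides L cells, your driver hits a mesenchymal population in the villus core that makes no GLP-1 and turns up during the first weeks of life. You could run all three of your stains and still not know what it was. Some of these cells show vimentin and others αSMA, so buy both, and don't substitute S100A4.

Just as important, score the lamina propria from the outset. Look for red spindles and lacteal-like strands across plenty of villi, including proximal duodenum, as they come in patches. Take confocal stacks and check location and hormone content, because real L cells can be vimentin-positive too.

For each mouse and region, count cells that are both red and GLP-1-positive. Divide by all GLP-1 cells for coverage, and by all red cells in both compartments for specificity.

Stromal deletion seems able to drive disease when the target is a tumour suppressor. For your kinase, check expression and recombination in separated epithelium and stroma. If both express it, verify any phenotype with an epithelium-restricted Cre.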